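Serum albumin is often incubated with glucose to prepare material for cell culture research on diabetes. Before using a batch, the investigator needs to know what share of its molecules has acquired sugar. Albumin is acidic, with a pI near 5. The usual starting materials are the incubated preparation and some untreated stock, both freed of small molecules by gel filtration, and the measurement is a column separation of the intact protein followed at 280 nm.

Boronate columns retain glycated proteins through their attached sugars, but the detector also counts anything held for other reasons. Loading buffer therefore largely decides whether the answer is meaningful. With acidic proteins, the conventional 250 mM ammonium acetate can promote unwanted retention, as can magnesium. Salt may screen a charge repulsion that otherwise keeps unmodified molecules off the resin, although this explanation is untested.

A better starting point is 100 mM ammonium acetate at pH 8.6 with no further salts, which can still capture most glycated protein. Inject untreated and incubated albumin repeatedly at concentrations around this value, and adopt the one that minimizes untreated binding without sacrificing precision. Release the bound protein with 400 mM sorbitol in the same buffer, checking that a stronger eluent recovers no more. Apparent glycation is the blank-corrected bound area divided by the sum of both peak areas. Quote the untreated value beside it.

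These conditions originate with one fungal enzyme, and even untreated albumin carries some natural glycation. Intact mass spectrometry should therefore confirm that little glycated albumin escapes and little unmodified albumin binds.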